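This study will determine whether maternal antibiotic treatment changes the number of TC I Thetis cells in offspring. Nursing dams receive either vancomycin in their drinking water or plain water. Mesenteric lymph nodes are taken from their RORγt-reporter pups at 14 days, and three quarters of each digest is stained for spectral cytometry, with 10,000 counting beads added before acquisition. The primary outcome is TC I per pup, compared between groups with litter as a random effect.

**Outcome definition.** TC I will comprise all lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, irrespective of reporter fluorescence. The conventional RORγt+ definition is unsuitable because this subset expresses RORγt weakly, and roughly half would be excluded at this age and site. Any dimming of the reporter by treatment would also be mistaken for cell loss, so no fixed correction factor will be applied.

**Alternatives rejected.** RORγt-Cre tracing misses most reporter-negative TC I, and intracellular staining is unlikely to detect their scant protein. PRDM16 is weak or absent, CD11c is inconsistent, and AIRE does not distinguish TC I from TC III.

**Gating sequence.**

1. We will select live CD45+ singlets.
2. We will discard Siglec-F-high events and those positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C.
3. We will remove CXCR6+ events to exclude lymphoid tissue inducer cells.
4. We will retain MHCII-high events, guided by the position of back-gated reporter-positive TC I.
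5. We will count every event above the NCAM1 fluorescence-minus-one threshold, thereby excluding conventional dendritic cells.

**Calculation.** TC I per pup will equal final-gate events × (10,000 ÷ beads acquired) ÷ 0.75.

**Quality control.** A pup lacking the reporter will establish the fluorescence threshold. We expect half or slightly more of control TC I to exceed it, and values approaching 100% will prompt a search for an inherited RORγt gate. Each animal's total will be listed with its positive and negative fractions.

**Validation and scope.** The expected split derives from a single reporter, age and tissue, and may differ after antibiotics. We will examine AIRE in reporter-negative cells from both groups and sort them for sequencing if their identity is doubtful. Inflamed nodes, additional ages or other organs will require separate validation. RORγt gating will be retained for TC II–IV and for a secondary count, labelled RORγt+ TC I, for comparison with the literature.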